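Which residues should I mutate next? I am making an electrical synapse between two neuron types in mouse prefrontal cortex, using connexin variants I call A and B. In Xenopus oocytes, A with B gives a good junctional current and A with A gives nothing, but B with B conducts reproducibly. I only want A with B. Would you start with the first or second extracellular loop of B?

Leave both loops alone until you have tried B in mammalian cells. Even a reproducible oocyte current can have no detectable counterpart there. Nobody knows why, and it has been shown for only one variant, so find out directly. Patch A/A, B/B, A/B and untransfected pairs in HEK cells without Cx43 or Cx45, about ten pairs each. If A/B alone rises above background, and your error bounds rule out leakage that matters in cortex, move on to mice with same-variant controls. Mutate B if B/B still conducts in the mammalian test.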